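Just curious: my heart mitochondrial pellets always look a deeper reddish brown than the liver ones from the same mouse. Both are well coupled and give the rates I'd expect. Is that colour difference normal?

Yes, that's normal. Heart mitochondria have densely packed cristae and considerably more cytochromes per milligram of protein, and those haem groups give the pellet its deep reddish brown. Liver mitochondria devote more of their protein to colourless matrix enzymes, such as those of the urea cycle, and crude liver pellets also contain some paler ER, so they look more tan. A little residual myoglobin or blood can add to the red in heart preparations.

With good coupling and the rates you expect, there's nothing to change. The colours can be a handy guide during isolation, though:

- A small, bright red spot at the very bottom is red blood cells, which you can leave behind when resuspending.
- A pale, fluffy layer on top is mostly light membranes and damaged mitochondria, and can be gently swirled off.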